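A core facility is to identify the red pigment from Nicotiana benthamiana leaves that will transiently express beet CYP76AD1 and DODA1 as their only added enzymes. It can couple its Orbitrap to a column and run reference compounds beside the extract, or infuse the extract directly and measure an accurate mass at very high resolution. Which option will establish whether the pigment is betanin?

The choice follows from how each signal arises.

Attaching glucose to betanidin at position 5 gives betanin, while attaching it at position 6 gives gomphrenin I. Either reaction adds the same atoms. The products therefore have identical exact masses, with [M+H]+ at m/z 551.1, and no increase in resolving power can separate them. Both also absorb maximally at 538 nm.

Nor can the tie be broken by assuming the familiar product. Without an added glucosyltransferase, these leaves accumulate a small amount of mainly gomphrenin I, probably through a host enzyme acting at position 6.

Identification thus needs a property that changes with the sugar's position, and retention is one. The isomers separate on RP18 at 0.6 ml/min with a 20-minute gradient of 2–22% acetonitrile in 0.1% formic acid. Running both standards locates each isomer and demonstrates the separation. Leaves that also express the 5-O-glucosyltransferase Db5GT supply a betanin-producing control.

The facility should use the column and name the pigment after the standard whose retention time it matches.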